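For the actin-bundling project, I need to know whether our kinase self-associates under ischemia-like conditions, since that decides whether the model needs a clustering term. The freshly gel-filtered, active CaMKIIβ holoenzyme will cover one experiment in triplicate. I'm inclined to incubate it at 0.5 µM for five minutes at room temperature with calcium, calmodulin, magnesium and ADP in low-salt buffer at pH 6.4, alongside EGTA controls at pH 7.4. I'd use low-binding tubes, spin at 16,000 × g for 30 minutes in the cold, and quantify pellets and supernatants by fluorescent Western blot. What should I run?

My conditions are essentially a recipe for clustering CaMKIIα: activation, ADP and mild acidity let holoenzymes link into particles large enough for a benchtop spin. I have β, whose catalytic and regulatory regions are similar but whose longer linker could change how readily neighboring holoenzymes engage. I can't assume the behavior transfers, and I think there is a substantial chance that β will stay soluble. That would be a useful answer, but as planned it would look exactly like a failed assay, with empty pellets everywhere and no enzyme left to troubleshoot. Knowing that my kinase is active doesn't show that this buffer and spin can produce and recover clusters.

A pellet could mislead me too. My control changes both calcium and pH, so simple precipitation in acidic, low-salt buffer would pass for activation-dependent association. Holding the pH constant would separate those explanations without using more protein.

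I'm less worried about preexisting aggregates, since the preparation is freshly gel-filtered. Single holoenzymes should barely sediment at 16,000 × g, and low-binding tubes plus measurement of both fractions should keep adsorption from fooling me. The harder problem is what a soluble result would mean. Could β associate and still stay in the supernatant? If its longer linker gives smaller or looser clusters, they might sediment too slowly for this spin. That is only a possibility, but it would make me drop a term the model needs. A pellet from α wouldn't settle it, since α might simply form bigger particles. With enough enzyme for one experiment, I need a spin that also collects modest assemblies.

I'll pre-clear the stock at 100,000 × g, then run the induced triplicate beside EGTA controls moved to pH 6.4. I'll spin equal volumes at 100,000 × g for 30 minutes in the cold and calculate pellet over pellet plus supernatant. Some free holoenzyme will sediment, but the controls measure that background, whereas I can't correct for clusters I never collected. A consistent increase with induction puts the term in. No increase, with controls still largely soluble, would justify provisionally leaving it out.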